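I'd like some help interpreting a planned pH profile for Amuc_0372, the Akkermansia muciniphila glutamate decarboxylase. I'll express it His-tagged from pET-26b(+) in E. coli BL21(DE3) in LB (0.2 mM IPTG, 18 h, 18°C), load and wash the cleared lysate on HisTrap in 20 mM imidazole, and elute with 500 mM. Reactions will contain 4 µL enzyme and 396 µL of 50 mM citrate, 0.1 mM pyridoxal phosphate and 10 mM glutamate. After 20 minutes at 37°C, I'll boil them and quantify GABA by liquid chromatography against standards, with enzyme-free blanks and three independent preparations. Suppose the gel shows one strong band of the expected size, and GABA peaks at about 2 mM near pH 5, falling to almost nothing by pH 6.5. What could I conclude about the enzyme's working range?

You could conclude that Amuc_0372 works in acid, with an optimum near pH 5 and little activity by pH 6.5 under these conditions. The lower limit would come from your points below pH 5.

E. coli has its own acid-active glutamate decarboxylases, GadA and GadB, which enzyme-free blanks would not reveal, so it is worth asking whether they could supply this signal. Making 2 mM GABA in 400 µL over 20 minutes requires about 10 µmol per minute per mL of enzyme stock. At roughly 100 µmol per minute per mg, that would take around 0.1 mg/mL of host enzyme. Trace carryover of untagged protein through a washed nickel column should fall far short of that, so the activity is reasonably assigned to your purified protein.

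The peak uses only 20% of the glutamate, leaving ample substrate for comparing pH values, and the decline towards neutrality is typical of bacterial glutamate decarboxylases. Plot GABA formed per mg in 20 minutes against pH, showing the spread across your three preparations.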